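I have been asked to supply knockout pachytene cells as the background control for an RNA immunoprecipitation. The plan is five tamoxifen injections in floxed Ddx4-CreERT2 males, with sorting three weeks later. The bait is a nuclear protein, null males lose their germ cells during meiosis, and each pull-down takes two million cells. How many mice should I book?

Any number I give assumes that what we induce is still there weeks later. Differences often close while an experiment runs on. Strong and weak T cell receptors can look alike overnight, because the activation marker plateaus and the weak one catches up, although four hours would separate them.

For me, the gap between knockout and control could close through death of the deleted cells. I would sort survivors that still contain the bait, then subtract real binding as background. Extra mice would only give me more of the wrong cells.

So the date comes before the head count. Spermatocytes need no division to lose a protein in days, and when they die unreplaced, the negative fraction drops again. I'll pilot days 0, 2 and 4 after the final injection, adding 6 and 8 if mice allow. Pachytene cells per tubule times their negative fraction gives usable yield. I'll take the earliest day with mostly negative cells and near-control counts, and book mice from a trial sort on that day.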